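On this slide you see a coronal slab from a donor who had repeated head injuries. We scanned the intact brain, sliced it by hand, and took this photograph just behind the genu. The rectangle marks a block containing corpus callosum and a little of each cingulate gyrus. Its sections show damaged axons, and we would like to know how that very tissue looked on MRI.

Give each hemisphere its own 3D mask and its own registration. Why, when the knife passed through only once? Because the fissure gapes or narrows, and the halves seem to slide lengthwise. Our rectangle may span two MRI depths, and one smooth sheet cannot jump between them.

End both registrations by moving sparse control points within and through the plane simultaneously. Three millimeters of depth is too restrictive; you may need six or seven. Then blend the two transformations across the callosum. The support for blending is visual, so test it against landmarks you held back.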